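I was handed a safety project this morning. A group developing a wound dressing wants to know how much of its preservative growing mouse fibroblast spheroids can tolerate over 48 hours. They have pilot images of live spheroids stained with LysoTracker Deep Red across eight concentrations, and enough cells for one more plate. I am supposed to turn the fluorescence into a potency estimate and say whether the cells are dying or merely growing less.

My first instinct is to look for a rise, since stressed fibroblasts can build up lysosomes. But these are whole spheroids, where Deep Red occupies the living outer layers. If growth stalls, I get less tissue than in the controls, and a small gain in mean brightness won't compensate. I should expect the total to fall along with ATP. I also can't call a concentration harmless just because the spheroids look intact, since the decline may come severalfold below obvious death.

How far can I trust that here? The support is thin and comes from prostate cancer cells. A preservative might also disturb lysosomes directly. I'll spend the remaining plate on checking against ATP, and I won't substitute another LysoTracker, which might stain dying cells.

I'll seed for diameters below about 450 µm so that the cores don't die on their own. On dosing day, I'll sacrifice a few wells for starting ATP and give the others a caspase-3/7 probe with the preservative. After 48 hours, I'll add 20 nM Deep Red, watch it load and settle on a single reading time, probably about eight hours later. ATP comes last, from those same wells.

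From the images I need total signal, mean signal, area and perimeter²/(4π × area). If that last number moves well above one, a larger outline probably means the spheroid is falling apart.

Then I'll convert to percent of vehicle and fit a decline, allowing two steps if slowed growth and killing separate. Each gets an EC50 halfway between its own high and low levels. If ATP agrees within roughly twofold, I'll use the dye estimate. Otherwise, I'll report the dye as unvalidated here.

Finally, I'll find where endpoint ATP crosses starting ATP. Below that concentration, small, intact, bright spheroids with little caspase suggest arrest. Above it, fading and caspase activation suggest killing. I'll label both conclusions provisional.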